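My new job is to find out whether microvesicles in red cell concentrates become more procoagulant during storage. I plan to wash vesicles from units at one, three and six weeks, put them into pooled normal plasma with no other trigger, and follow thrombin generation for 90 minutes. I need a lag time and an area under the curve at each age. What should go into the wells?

My first thought is just to skip corn trypsin inhibitor. But weak plasma-derived vesicles still give unfinished curves and erratic long lags that way, because the pool's tissue factor pathway inhibitor (TFPI) damps them. I could lose my weakest time point.

So I'll skip it and also preincubate the pool with TFPI-blocking antibody. Extra phospholipid stays out, as it can erase group differences. The fix is known for plasma vesicles, and mine come from stored units, so I'll test my weakest preparation against a vesicle-free blank in treated plasma. A finished curve and a flat blank will be my signal to start.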